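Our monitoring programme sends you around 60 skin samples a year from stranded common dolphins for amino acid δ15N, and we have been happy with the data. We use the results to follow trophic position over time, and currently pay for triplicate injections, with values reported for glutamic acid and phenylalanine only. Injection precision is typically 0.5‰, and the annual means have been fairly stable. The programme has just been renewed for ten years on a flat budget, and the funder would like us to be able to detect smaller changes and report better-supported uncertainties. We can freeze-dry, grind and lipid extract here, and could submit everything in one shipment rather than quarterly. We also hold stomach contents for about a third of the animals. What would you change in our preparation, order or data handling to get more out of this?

I'd drop routine triplicates and put the savings into more amino acids and long-term quality control. One injection contributes about 0.09 trophic positions of error with the standard equation, or only 0.01 across 60 animals, so differences between dolphins and batches will matter more.

1. Order single injections, with duplicates on every fifth sample and independent preparations of about 10%. Get a quote first, since preparation is much of the cost.
2. Request all well-resolved amino acids, especially lysine, alanine, leucine and proline. Combining suitable ones reduces reliance on phenylalanine, and clustering the profiles may reveal modest diet differences.
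3. Homogenise enough dolphin skin to last the decade, and include two or three aliquots per batch to track drift.
4. Freeze-dry and grind in house, using a consistent skin layer. Keep lipid treatment unchanged unless about ten paired samples show no difference.
5. Ship annually if it's cheaper, but randomise across runs and include five archived samples to separate year from batch effects.
6. Model the trend with length, sex, season, region and decomposition state, plus year and batch random effects. Use your existing data to estimate the smallest detectable change.
7. Use stomach contents as an independent check, remembering that they reflect last meals.
8. Alongside your Glu–Phe series, which probably reads low, try proline: TP = 1 + (Pro − Phe − 3.1)/4.5. Its reliability varies between labs and species, so first check it against one plus the diet-weighted prey position from your stomachs, and compare only within one population and tissue.

Report uncertainty in change separately from absolute trophic position, where the poorly known cetacean enrichment factor dominates.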